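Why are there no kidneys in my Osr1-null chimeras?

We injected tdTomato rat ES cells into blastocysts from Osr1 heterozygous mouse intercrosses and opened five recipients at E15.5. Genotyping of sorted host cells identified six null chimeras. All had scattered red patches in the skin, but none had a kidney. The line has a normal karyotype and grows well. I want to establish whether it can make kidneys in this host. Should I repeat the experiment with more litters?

The rat contribution needed to build a kidney is also enough to kill the mouse embryo. Rescue takes around 30–40% rat cells in the tail, and such embryos reportedly do not outlive E14.5, probably owing to heart defects. Your E15.5 survivors were therefore likely to be weak chimeras, and more litters at that age will not help.

Move the harvest to E13.5, eleven days after transfer into E2.5 recipients. E14.5 itself allows no margin. For each embryo, note viability, host genotype and kidney count, and run dissociated tail through a cytometer for the tdTomato percentage. Graph kidney count against that percentage by genotype. Among nulls, the lowest value with kidneys and the highest without them bracket your threshold. Give the fraction of live null chimeras rescued on either side.

That check matters because the 30–40% figure comes from limited material. If none of your nulls gets that high, you cannot yet judge the line. For later nephron development, keep the rudiments on filters in DMEM with 10% serum for five to seven days.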